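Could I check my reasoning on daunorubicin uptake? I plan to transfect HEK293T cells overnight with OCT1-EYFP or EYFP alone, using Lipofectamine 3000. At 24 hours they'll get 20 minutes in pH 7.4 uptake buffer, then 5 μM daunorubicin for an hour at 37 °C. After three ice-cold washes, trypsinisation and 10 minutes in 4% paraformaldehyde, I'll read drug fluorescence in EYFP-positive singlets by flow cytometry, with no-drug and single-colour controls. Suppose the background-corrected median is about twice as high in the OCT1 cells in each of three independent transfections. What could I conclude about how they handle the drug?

My first thought is whether an overexpressed membrane protein could let drug in without transporting it, since soluble EYFP doesn't put the same load on the membrane. To double a median, though, leakiness would have to affect much of the gated population, and a few damaged cells wouldn't do that. Daunorubicin also crosses intact membranes fairly readily, so a slight leak would add little. HEK293T cells generally tolerate a day of transporter expression well, and they have little drug efflux activity to disrupt. I think a nonspecific twofold rise is unlikely.

Next I wonder about EYFP spilling into the daunorubicin channel, because the two constructs will probably differ in brightness. The single-colour and no-drug controls measure that contribution, so correcting each construct against its own background should leave an error far smaller than the effect.

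I also consider what fluorescence at one hour represents. It reflects entry, efflux, trapping in acidic compartments and DNA binding, which quenches the drug. Some drug may escape during trypsinisation and fixation too. Both groups receive the same handling, so this limits how literally I take the factor of two, but is unlikely to create the difference.

I would conclude that OCT1 expression increases net daunorubicin accumulation, giving about twice the cell-associated fluorescence under these conditions, most likely through OCT1-mediated uptake. I wouldn't call that a doubled transport rate, which would need early time points. Reversal by an OCT1 inhibitor would strengthen the mechanistic claim, but the accumulation result stands as designed.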